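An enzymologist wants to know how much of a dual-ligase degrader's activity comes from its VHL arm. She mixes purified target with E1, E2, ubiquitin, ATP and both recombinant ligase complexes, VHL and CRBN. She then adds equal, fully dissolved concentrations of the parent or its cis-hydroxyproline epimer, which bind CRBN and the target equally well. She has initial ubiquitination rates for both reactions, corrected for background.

Most people would subtract the epimer's rate from the parent's, and here that is correct. Below saturation, rate equals available concentration times efficiency, so the epimer-to-parent rate ratio is a concentration ratio multiplied by an efficiency ratio.

In living cells, the first factor is unknown, and greater epimer accumulation can conceal VHL's contribution by boosting the CRBN route. These reactions contain purified proteins with no membrane to cross, so that factor is one. The fraction of activity lost on disabling VHL binding is therefore 1 − rate(epimer)/rate(parent), which she can report for these assay conditions.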